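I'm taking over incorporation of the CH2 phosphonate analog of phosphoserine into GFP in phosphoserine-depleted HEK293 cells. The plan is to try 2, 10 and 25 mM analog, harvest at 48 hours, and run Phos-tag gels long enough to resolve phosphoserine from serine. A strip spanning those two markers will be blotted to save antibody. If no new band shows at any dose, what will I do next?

The tempting moves are more analog or more gel time. But both my viewing window and my timing assume that an unknown will fall between two knowns. Whenever a measurement is built around a predicted position, anything that lands elsewhere reads as zero, however much there is. My markers define the window, and only a pKa argument puts the analog inside it. I could spend weeks repairing cells that already work.

That argument is unreliable here. Analog GFP can run much more slowly than phosphoserine GFP, so my strip could miss it altogether. Widening the strip alone may not be enough, because the high band grows diffuse during a long run. I couldn't have deduced either fact, and the mechanism is unknown. The evidence is slim enough that I want my own analog standard from E. coli.

I'll rerun the same lysates beside that standard, both markers and a no-analog control, on an 8% gel at 25 mA for about 100–120 minutes. If the standard smears, I'll stop sooner. The markers can sit on top of each other. This time the whole resolving gel goes onto the membrane, and at each dose I'll score the analog-dependent high band as upper / (upper + lower).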